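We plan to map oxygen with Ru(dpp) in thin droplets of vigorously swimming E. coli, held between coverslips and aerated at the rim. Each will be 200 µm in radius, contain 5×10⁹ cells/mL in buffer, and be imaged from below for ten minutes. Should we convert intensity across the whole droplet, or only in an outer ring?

Brightness is being read through material with optical properties of its own, which can be mistaken for the quantity sought. In frozen leaves, for instance, light from one photosystem strays into the band used for the other and inflates estimates of energy transfer. In bacterial droplets, the error requires an anoxic centre, where cells stop swimming, settle and dim the dye, imitating oxygen.

Can one form here? Oxygen penetrates about 300 µm at 8×10¹⁰ cells/mL in buffer, and this length varies inversely with the square root of density. Our suspension is sixteen times thinner, giving 1.2 mm, or six times the radius. The centre stays oxygenated and its cells stay suspended. Convert the whole droplet, subtracting background, normalising to the air-saturated signal and inverting the calibration as usual.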